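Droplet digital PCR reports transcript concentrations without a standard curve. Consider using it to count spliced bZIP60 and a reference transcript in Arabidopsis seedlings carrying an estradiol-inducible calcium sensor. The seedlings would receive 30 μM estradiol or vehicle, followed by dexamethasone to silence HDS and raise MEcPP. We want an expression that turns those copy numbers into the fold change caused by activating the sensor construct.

Measure the stressed parent with and without estradiol, alongside the sensor line. The need follows from what determines each marker-to-reference ratio.

Let A and B be the ratios in the stressed parent and sensor line under vehicle. Estradiol itself multiplies the ratio by E, which is below one because it dampens this marker even without the construct. Activating the construct contributes a further factor, C. Taking E to be equal in both lines gives four expected ratios:

- The parent with vehicle has R1 = A.
- The parent with estradiol has R2 = A × E.
- The sensor line with vehicle has R3 = B.
- The sensor line with estradiol has R4 = B × E × C.

The tempting quotient R4/R3 equals E × C, so it suggests repression even when C is one, however precisely the droplets are counted. The parent supplies E = R2/R1, and therefore C = (R4/R3)/(R2/R1).

Fit a two-way ANOVA to the log2 ratios of the biological replicates. Its genotype × estradiol interaction estimates log2 C. Report a construct effect if that term's confidence interval excludes zero, and otherwise report no evidence of one.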